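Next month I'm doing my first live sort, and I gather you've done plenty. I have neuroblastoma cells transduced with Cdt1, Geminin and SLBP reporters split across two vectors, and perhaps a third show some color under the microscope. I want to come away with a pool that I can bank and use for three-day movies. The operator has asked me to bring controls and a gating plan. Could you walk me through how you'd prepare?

I'd sort for both vectors at once, remembering that the colors cycle, so dark cells aren't necessarily untransduced.

1. Bring parental cells, single-color controls and a partly heat-killed sample for your far-red viability dye. Use near-infrared instead if your SLBP vector also carries H1-Maroon1.
2. Dissociate 10 to 20 million subconfluent cells with Accutase. Filter at 5 million per mL in PBS with 2% serum.
3. Gate live singlets, then Geminin/SLBP double positives, assuming those are on different vectors. Otherwise, use Cdt1/SLBP. Skip the brightest tenth, especially cells highest in both Cdt1 and SLBP, which are often quiescent or senescent.
4. Request a 100 µm nozzle and aim for 200,000 cells, collected into medium with 20% serum.
5. Plate densely in half-conditioned medium, keeping an unsorted backup.

Expand for about two weeks, then check mycoplasma, growth against parental cells and color changes in a pilot movie before banking. If a pool carrying H1-Maroon1 lags, try rebuilding without it, since it can slow growth, at least in U2OS.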